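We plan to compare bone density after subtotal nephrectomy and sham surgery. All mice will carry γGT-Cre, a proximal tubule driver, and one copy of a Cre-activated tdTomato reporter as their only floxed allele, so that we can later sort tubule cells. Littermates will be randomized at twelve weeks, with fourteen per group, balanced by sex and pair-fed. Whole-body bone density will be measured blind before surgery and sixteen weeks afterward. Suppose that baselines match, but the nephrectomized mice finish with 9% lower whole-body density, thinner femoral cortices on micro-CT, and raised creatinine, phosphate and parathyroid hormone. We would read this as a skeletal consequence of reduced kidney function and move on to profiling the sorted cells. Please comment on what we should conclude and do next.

The first question is whether the mice bring anything to surgery that could mimic the result. A tubule driver may be active outside the kidney, which would matter if it deleted a functional gene in bone or marrow. Here its only floxed target is a reporter, so stray recombination merely colours cells. Any burden from Cre or tdTomato is shared by randomized littermates, and baseline densities match. An interaction with kidney injury remains conceivable, but nothing observed suggests one.

After surgery, both groups have experienced anaesthesia and wound healing, while only one has lost renal mass. Uraemic animals tend to eat less, which could itself weaken bone, but pair-feeding addresses that. They may still lose muscle or move less. Those would be downstream effects of kidney disease, and so would bear on the mechanism without overturning the proposed reading. Sex is balanced, and both groups age equally.

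At the final scan, whole-body density could be biased by altered body size or soft tissue composition. However, micro-CT independently shows thinner femoral cortices, which a soft tissue artefact cannot produce. Vascular calcification would add mineral to the scan and tend to hide a deficit. Raised creatinine confirms impaired filtration, and raised phosphate and parathyroid hormone fit the familiar pattern of secondary hyperparathyroidism with cortical damage.

The cells reaching the sorter will be labelled survivors from the remnant kidney, adapting to extra workload and altered blood chemistry. That is the population of interest, and its comparison with sham cells can describe the tubular response. It cannot alone show that a particular tubular change causes the bone deficit, but the present conclusion makes no such claim.

None of these alternatives gives good reason to delay. It can be concluded with considerable confidence that reduced kidney function left these mice with lower bone density and thinner cortices than their sham littermates, with parathyroid hormone a plausible but unproven mediator. Profiling of the sorted cells should proceed as intended.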